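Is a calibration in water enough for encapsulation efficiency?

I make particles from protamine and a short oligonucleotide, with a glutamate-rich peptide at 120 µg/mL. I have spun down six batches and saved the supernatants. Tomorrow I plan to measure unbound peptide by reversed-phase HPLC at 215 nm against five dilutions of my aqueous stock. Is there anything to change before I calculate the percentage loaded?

Yes, mix 190 µL of each standard and each supernatant with 10 µL of 1.5 mg/mL protamine, and calibrate on the concentrations before mixing. Where protamine is scarce, part of an acidic peptide can stay behind until the following run, so water standards give too shallow a curve and loading looks low. Extra acetonitrile may not fix this. Make sure nothing clouds or coelutes. The evidence is limited, so inject your highest standard with and without protamine, each followed by protamine alone. The blank after the spiked standard should be essentially peptide-free.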